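Can treating all samples identically spoil a measurement? Electrophysiologists pace stem-cell-derived heart cells so that all beat at one rate. This can conceal genetic differences in beat duration, probably because each stimulus arrives before differences in starting voltage develop. Whatever we apply in order to observe a living process may also reset it.

Exercise

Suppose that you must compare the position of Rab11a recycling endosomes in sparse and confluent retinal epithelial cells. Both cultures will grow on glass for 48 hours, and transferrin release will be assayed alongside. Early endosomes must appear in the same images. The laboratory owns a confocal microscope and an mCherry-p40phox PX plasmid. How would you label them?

Solution

The plasmid, like pacing, would act on both groups throughout the observation. Its product ties up PI3P, a lipid needed to supply the recycling compartment, so both cultures might lose their central Rab11a and look falsely alike.

In fibroblasts, this probe mimics inhibition of the lipid kinase Vps34. The pericentriolar compartment disperses although transferrin release stays normal, and selecting dim cells does not ensure its survival. In retinal cells, this is a suspicion to test.

Make the comparison without the probe, staining EEA1 and Rab11a after fixation. Before adopting PX for later work, compare it with untransfected neighbours, mCherry alone and the non-binding R57Q mutant. Accept it only if the juxtanuclear fraction of Rab11a matches those controls.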